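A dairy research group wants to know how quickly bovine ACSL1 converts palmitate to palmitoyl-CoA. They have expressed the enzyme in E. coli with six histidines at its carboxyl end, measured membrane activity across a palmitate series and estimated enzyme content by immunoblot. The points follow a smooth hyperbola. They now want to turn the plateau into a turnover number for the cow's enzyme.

Start with what produces the signal. For enzyme amount E and background b,

rate = b + E × kcat × [S] / (Km + [S]).

Thus a = (rate − b) / E removes background and expression differences, but kcat and Km still belong to the engineered protein.

Catalysis is thought to require the small C-terminal domain to close onto the main domain. Suppose added residues hinder closure and multiply kcat by f. Then

a = f × kcat(native) × [S] / (Km + [S]).

Every positive f gives an equally smooth hyperbola, so fitting cannot reveal the loss. For human ACSL6, C-terminal tagging can leave about a tenth of the activity obtained with N-terminal tagging. Km might also shift, and experience across laboratories is mixed, so the bovine penalty must be measured.

That requires a reference with a native C-terminus. Separately express full-length, N-terminally His-tagged ACSL1, untagged ACSL1 and the existing fusion. Obtain b from empty-vector membranes and E from one anti-ACSL1 antibody, counting monomer and dimer. Fit each curve. Since f equals one by definition for untagged enzyme, use its turnover number wherever the constructs disagree.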